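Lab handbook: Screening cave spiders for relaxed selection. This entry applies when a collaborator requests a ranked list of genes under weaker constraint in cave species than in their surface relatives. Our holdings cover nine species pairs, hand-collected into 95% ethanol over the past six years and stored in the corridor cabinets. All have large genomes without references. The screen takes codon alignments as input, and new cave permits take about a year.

Storage in 95% ethanol means these spiders may retain usable RNA. Try it before seeking permits.

1. Pilot a few, including the oldest, because failure rates are unknown. Keep separate vouchers.
2. Grind each blotted body over liquid nitrogen and extract with 900 µl of TRIzol, adding 8 µl of glycogen to carry scarce RNA.
3. Amplify and sequence cDNA from the best extracts, because genomic reads would be mostly noncoding.
4. Assemble, remove contaminants and align orthologs. Overlapping fragments can supply a few thousand shared genes for the ranking.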